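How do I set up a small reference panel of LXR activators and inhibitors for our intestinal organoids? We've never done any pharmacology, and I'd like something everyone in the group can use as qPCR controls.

I'd use two agonists and two inhibitors, with these starting doses:

1. GW3965 at 1 µM is your main positive control.
2. T0901317 at 1 µM confirms it, but also activates PXR and FXR.
3. GSK2033 at 1 µM is your antagonist.
4. SR9243 at 1 µM is an inverse agonist that should lower basal expression.

Make 10 mM DMSO stocks and freeze single-use aliquots at −20 °C. Treat triplicate wells for 24 hours, matching DMSO at 0.1% throughout. Measure ABCA1, ABCG1 and SREBF1 against two reference genes, expecting severalfold ABCA1 induction with agonists.

Test inhibitors alone and against GW3965, since low basal expression can hide inhibition. Assign each compound's role by whether it moves your genes above or below vehicle, especially with substitutes, because some ligands labeled inverse agonists can partially activate LXR in some cells. Titrate once from 0.1 to 10 µM, checking viability, then standardize organoid age and medium. Bank vehicle and GW3965 cDNA as shared plate controls.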